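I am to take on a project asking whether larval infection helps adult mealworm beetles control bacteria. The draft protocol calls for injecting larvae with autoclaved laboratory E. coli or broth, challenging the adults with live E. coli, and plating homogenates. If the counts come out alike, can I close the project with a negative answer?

A quick negative would confuse dead cells with infection. In Anopheles gambiae, live larval E. coli cuts adult post-challenge loads by roughly 60–80%, but heated cells barely move them. That failure is known for one colony, dose and heating method, so I need to check autoclaved cells in beetles.

I'll split one cohort among live culture, that culture autoclaved, and sterile broth, then compare challenged adults' loads. Autoclaved cells qualify if both preparations lower loads similarly against broth. Until then, live E. coli is my main treatment.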